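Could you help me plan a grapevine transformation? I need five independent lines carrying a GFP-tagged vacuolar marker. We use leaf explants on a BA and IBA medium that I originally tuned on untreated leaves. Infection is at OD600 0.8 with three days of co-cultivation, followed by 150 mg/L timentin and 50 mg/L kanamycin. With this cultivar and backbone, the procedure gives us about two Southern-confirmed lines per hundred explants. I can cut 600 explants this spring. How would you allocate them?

Put them into your existing procedure. A medium tuned on untreated leaves becomes a concern when inoculated explants keep fluorescent tissue but never produce fluorescent shoots. In that case I would compare IBA with another auxin, such as IAA, in small dose steps under selection, and hold each combination through shoot formation. You already obtain confirmed lines from this cultivar on this medium, so dividing your leaves among untested recipes would probably cost you plants.

1. Inoculate about 500 explants. At 2%, you can expect ten lines, with better than a 95% chance of at least five if events are independent and your usual rate holds.
2. Divide them among four infection batches, each on several plates, so that one poor culture cannot ruin the season.
3. Use the remaining leaves for controls. Uninoculated explants without kanamycin will show that the tissue regenerates, and uninoculated explants with it will show that selection works. Inoculate a few with a familiar GFP construct to check delivery.
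4. Infect and co-cultivate as you normally do. Wash with timentin, plate on your BA and IBA medium with both antibiotics, and transfer every two weeks.
5. Record GFP-positive shoots by explant of origin. Treat shoots from the same explant as one event until you have evidence that they differ.
6. Elongate and root them under your normal conditions. Carry every independent shoot forward, even after you have five, because many grapevine buds never become plants.
7. Test the rooted plants by transgene PCR, check that vir PCR is negative to exclude lingering Agrobacterium, and use Southern blots to establish integration and independence.

Report confirmed plants per inoculated explant, with fluorescent buds listed separately. If one batch disappoints, look at its controls before altering the recipe.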